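When staining HIV-1 capsid protein (CA) on nuclear complexes marked by fluorescent integrase, one might expect a single unmasking step to suffice. In HeLa-derived TZM-bl cells it does: either the capsid-binding drug PF74 before formaldehyde fixation or methanol afterward gives clear staining. In SupT1 and activated primary CD4+ T cells, efficient staining requires both. Either alone leaves the signal weak or absent, even with polyclonal serum.

This mimics uncoating, but the CA is present and inaccessible to antibodies. Bright cytoplasmic particles do not validate the nuclear stain. The likely mask is the host protein CPSF6, which PF74 displaces, but this isn't established, as PF74 might also reveal CA by opening or relocating capsids. Why T cells also need methanol is unknown.

For T cells, add 15 µM PF74 for 2 hours after nuclear entry, for example from 22 to 24 hours after infection. Fix in 4% formaldehyde for 15 minutes, permeabilize with 0.5% Triton X-100 for 10 or 20 minutes, then extract in ice-cold methanol for 10 minutes. Segmenting spots in three dimensions on the integrase channel and normalizing to glass-bound virions in a DMSO control works for quantification. Expect strong nuclear staining, on average brighter than whole virions in primary T cells, while PF74 leaves extranuclear staining unchanged. One spot can hold several capsids, so brightness establishes neither CA content per capsid nor integrity.

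PF74 also alters the complexes. At 10–15 µM it can open nuclear capsids within an hour, roughly doubling or tripling exposed viral DNA foci in HeLa-derived cells, and at 15–25 µM it can move complexes out of nuclear speckles. Labs differ on whether 10–25 µM makes nuclear spots disappear. Measure location, capsid integrity and DNA exposure without PF74, and use the shortest effective pulse for staining. Thirty minutes works in TZM-bl cells, but don't assume it does in T cells.

The double requirement holds for VSV-G pseudotyped, integration-defective virus. It isn't established for resting T cells, native Env entry or lentiviral vectors, though the combination is the place to start. Macrophages can show nuclear CA without PF74, yet 15 µM for 1 hour exposes masked CA there too.

Validate each new cell type, including macrophages, with neither treatment, each alone and both, omitting PF74 where methanol alone matches the combination. Whenever you use PF74, compare marker spots per nucleus with the DMSO control, since losses could leave a biased subset.

In T cells, use both PF74 and methanol before reading weak nuclear staining as loss of CA.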